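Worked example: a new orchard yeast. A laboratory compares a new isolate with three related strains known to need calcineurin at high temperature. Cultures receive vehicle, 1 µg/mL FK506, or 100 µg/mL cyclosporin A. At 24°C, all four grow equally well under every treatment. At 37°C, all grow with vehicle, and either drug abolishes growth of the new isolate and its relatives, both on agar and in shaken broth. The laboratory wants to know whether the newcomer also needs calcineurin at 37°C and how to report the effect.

Inhibitors can understate dependence when a strain responds weakly. Although these two drugs bind different proteins, both may leave calcineurin partly active in a tolerant strain, even at doses that stop its relatives. Deletion is then likely to be more damaging, and any advantage the mutant retains on agar may disappear in liquid.

Here, however, either drug stops the new isolate completely in both formats. There is no residual growth to be mistaken for independence, so the ordinary inhibitor analysis is appropriate.

1. Prepare fivefold dilutions from cultures of equal density. Spot them on vehicle and on each drug at the stated doses, and incubate at 24°C and 37°C for 48 hours.
2. Count the spots lost with each drug relative to the same strain on vehicle. A loss of n spots corresponds to roughly a 5^n-fold reduction. Where even the densest spot fails, report that the effect reaches the limit of the assay.
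3. Allow for any drug effect at 24°C. None is present here, which argues against general toxicity. Agreement between the two drugs also makes an unrelated target less likely.
4. Move the 37°C plates to 24°C for another 48 hours. Regrowth indicates arrest, whereas its absence suggests death.
5. Document the broth result with triplicate shaken growth curves at both temperatures for up to 96 hours.

The laboratory should report that the new isolate, like its relatives, depends strongly on calcineurin for growth at 37°C, as judged by two inhibitors. In sensitive strains such as these, drug treatment can approximate deletion well, and constructing mutants is unnecessary for the question asked. Because all four strains are fully inhibited, the data do not establish an order among them.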